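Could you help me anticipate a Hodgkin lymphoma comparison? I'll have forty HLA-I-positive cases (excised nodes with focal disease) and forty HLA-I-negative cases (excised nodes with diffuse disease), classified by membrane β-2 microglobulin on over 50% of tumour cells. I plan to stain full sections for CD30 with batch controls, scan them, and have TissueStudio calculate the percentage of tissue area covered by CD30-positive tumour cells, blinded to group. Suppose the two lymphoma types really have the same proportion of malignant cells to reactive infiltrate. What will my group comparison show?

I start with what the software measures: CD30-positive area divided by all the tissue area it is given. That reflects both the density of malignant cells within the lymphoma and how much of the section is lymphoma at all. In the diffuse cases, nearly the whole section is disease. In the focal cases, residual normal node adds area but almost no signal.

How much would that matter? Suppose, for illustration, that tumour cells cover 3% of involved tissue in both groups. A fully involved node reads 3%, while a node that is one-third involved reads 1%. Because focal disease coincides with HLA-I positivity here, blinding and batch controls cannot remove this bias.

I also wonder about CD30-positive reactive immunoblasts in the residual tissue. They could offset some dilution, but they are usually scattered, smaller and more weakly stained, so I doubt they would close the gap.

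I therefore expect the HLA-I-positive group to show a lower CD30-positive percentage, probably significantly so, despite identical tumour composition. The ratio between groups will roughly follow their ratio of involved area. I would have a pathologist outline the involved regions, including their reactive infiltrate, measure CD30 only within those outlines, and report the extent of involvement separately.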